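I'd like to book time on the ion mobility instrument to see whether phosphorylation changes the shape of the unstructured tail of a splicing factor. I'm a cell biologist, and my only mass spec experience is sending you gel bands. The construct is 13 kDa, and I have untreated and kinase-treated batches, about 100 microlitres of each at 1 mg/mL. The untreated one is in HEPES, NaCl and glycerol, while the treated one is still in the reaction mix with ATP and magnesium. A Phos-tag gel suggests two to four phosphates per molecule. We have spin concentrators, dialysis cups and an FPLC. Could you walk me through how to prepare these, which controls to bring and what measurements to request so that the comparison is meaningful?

Exchange both batches into identical ammonium acetate, since salt, glycerol and ATP spoil the spectra, and ionic strength itself affects shape. At about 77 µM, you have plenty.

1. Set aside half of each batch. Incubate some untreated protein with kinase and magnesium but no ATP as a mock control. If possible, also treat some phosphorylated protein with lambda phosphatase to test reversibility.
2. Add EDTA in slight excess over magnesium, which clings to phosphates.
3. Dialyse cold in 2 to 3.5 kDa cups against 500 mL of 150 mM ammonium acetate, pH 7, with three changes, one overnight. Concentrators are quicker but often lose disordered proteins. Use the FPLC only if the kinase is abundant.
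4. If the tail has arginine- or lysine-rich stretches, dialyse part of each sample on into 20 mM and have both strengths measured. Phosphates may pull those stretches in, and 150 mM can screen that attraction and hide the change.
5. Spin, recheck concentration and bring at least 30 µL at 20 µM in low-binding tubes, with spare buffer and your sequence.
6. Request intact mass first, then gentle native ion mobility at 5 to 10 µM, with three tips per sample on one day.
7. Ask for charge state distributions and calibrated cross sections for each phosphate count, compared at matching charge and as an intensity-weighted sum over all charges. Low charge states are usually most informative, and collision-induced unfolding can reveal subtler differences.

Phosphates can alter charging as well as shape, and these are gas-phase measurements, so confirm any shift with a second kinase reaction and ideally SAXS.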